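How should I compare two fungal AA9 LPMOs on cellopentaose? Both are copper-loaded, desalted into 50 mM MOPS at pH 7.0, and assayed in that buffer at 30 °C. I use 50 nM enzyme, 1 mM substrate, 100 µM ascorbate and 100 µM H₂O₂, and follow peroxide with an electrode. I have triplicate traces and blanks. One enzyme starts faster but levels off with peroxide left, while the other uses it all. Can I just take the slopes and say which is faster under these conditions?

Best answer: Yes, the slopes answer that question.

Traces like these need extra care when they are recorded in phosphate, which can slow copper reduction about tenfold in some LPMOs and shorten their working life. You would then compare buffers separately for reduction, initial rate and lifetime. Your stocks and reactions are in MOPS, the usual reference near pH 7, so there is no phosphate effect to untangle. Go ahead with the ordinary analysis.

1. Convert the electrode signal to concentration with peroxide standards made in your assay buffer at 30 °C.

2. Fit a straight line to the early part of each trace, once mixing and the electrode response have settled. If the faster enzyme gives no straight stretch, dilute it and repeat.

3. Subtract the slope of the enzyme-free blank containing substrate, ascorbate and peroxide, because some peroxide disappears without enzyme.

4. Divide the corrected consumption rate in µM per second by the enzyme concentration in µM, which is 0.05 for your present runs. This gives turnover per second. Compare the means and spread of the triplicates.

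5. Calculate total turnover as the blank-corrected peroxide consumed divided by the enzyme concentration. Using all 100 µM corresponds to at most 2,000 turnovers. For the enzyme that exhausts its peroxide, your figure is only a lower bound on its capacity.

6. Add fresh enzyme to the reaction that levels off. If consumption resumes, the original enzyme was inactivated, which can happen in any buffer. If it does not, check whether the ascorbate has run out.

Report initial rate and total turnover as separate numbers, along with the buffer, pH, temperature and starting concentrations. A single endpoint would mix speed with survival and could reverse your ranking. The enzyme with the steeper corrected slope per unit of enzyme is the faster one under your conditions.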